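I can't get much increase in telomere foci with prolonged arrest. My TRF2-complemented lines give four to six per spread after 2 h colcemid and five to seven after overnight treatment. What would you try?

My best bet is that your lines make too much TRF2, since overexpression suppresses telomere deprotection during mitotic arrest. Run parental cells alongside them at 2 and 24 h in 100 ng/ml colcemid, and blot for TRF2. If only the parentals gain foci, bring expression closer to endogenous by sorting low expressers, picking clones or using a weaker promoter.

If any lines carry mutant TRF2, score untreated interphase nuclei too. Deprotection normally takes about four hours of arrest, but some basic-domain mutations appear to shorten that lag, so your 2 h baseline may already include mitotic damage. Suspect this if a mutant matches the wild-type rescue in interphase but exceeds it at 2 h.

If the parentals stay flat too, the cells you score may not have been arrested for long. An overnight harvest includes recent arrivals, while the earliest may have died or slipped out. Shake off mitotic cells after 2 h, spin some down immediately, and hold the rest in colcemid for another 6, 14 and 22 h. Collect the medium at harvest, because long-arrested cells float. If few cells round up or you see anaphases, replace the colcemid.

Should a verified long arrest still do little, your background may just respond weakly. IMR-90 E6/E7 fibroblasts make a good positive control. Stay with colcemid or try taxol, as the response needs Aurora B activity and its size varies with the drug.

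Score 30 to 50 spreads per condition and plot individual values, since an average can hide a strongly responding minority.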